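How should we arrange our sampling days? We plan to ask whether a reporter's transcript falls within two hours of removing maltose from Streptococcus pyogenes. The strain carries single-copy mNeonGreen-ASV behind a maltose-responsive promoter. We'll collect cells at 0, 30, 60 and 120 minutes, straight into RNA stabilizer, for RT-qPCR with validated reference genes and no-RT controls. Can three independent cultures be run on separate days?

Most people would worry about RNA changing while samples wait, but immediate stabilization takes care of that.

The other thing that catches my eye is the unstable reporter. Hastening a protein's removal leaves less of it to detect, and that spoils experiments which depend on seeing it. With ASV in this organism, single-copy mNeonGreen is all but invisible by widefield, so microscopists following shutdown over hours do better with LDD.

Your cells may well be just as faint, but you are measuring RNA, with the same construct at every time point. Their brightness never enters the calculation. Keep the strain and run one complete time course per day. Normalize to the reference genes, express each sample relative to its own culture's time zero, and treat the three cultures as your replicates.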